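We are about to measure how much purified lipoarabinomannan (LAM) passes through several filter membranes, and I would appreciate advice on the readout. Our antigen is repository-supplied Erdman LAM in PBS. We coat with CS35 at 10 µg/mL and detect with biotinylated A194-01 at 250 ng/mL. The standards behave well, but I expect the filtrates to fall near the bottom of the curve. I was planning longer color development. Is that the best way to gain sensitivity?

Longer development raises background too, and it cannot expose more binding sites. Many terminal arabinan epitopes on native LAM are probably masked by esters such as succinate. Removing them should let your assay saturate at around an eighth to a tenth of the present concentration.

First, establish this on your stock. Combine equal volumes of LAM and 0.5 N NaOH at 37 °C, and withdraw portions at 30, 60 and 120 minutes, since the best time is not established. Neutralize each with equimolar acid and desalt. Your control gets premixed acid and base before desalting.

Next, equalize recovered carbohydrate and make twofold dilutions from 12.5 ng/mL, adding four lower points for treated material. Keep the shortest treatment that gives the full drop in EC50. Avoid checking it on LAM-coated wells, because the anchor's fatty acids come off too and adsorption probably depends on them. Capture by CS35 suffers no net loss.

Finally, treat your samples after filtration, alongside the standards, so that the membranes still encounter native LAM. Earlier saturation does not guarantee an equally improved detection limit, so check low-level recovery and find where the signal exceeds the blank mean by three standard deviations.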